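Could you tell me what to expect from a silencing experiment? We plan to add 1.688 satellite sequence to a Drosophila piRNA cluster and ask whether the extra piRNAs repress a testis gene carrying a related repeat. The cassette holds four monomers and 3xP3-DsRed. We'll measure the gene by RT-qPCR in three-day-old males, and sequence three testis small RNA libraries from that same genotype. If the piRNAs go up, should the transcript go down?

Most people would ask whether the insert is expressed in the right tissue, but your testis libraries will answer that. What catches my attention is that the cassette brings its own strong promoter into a heterochromatic transcription unit. An element like that may send neighbouring transcripts through a different route of synthesis or processing, and a sequencer reports the products whether or not they can act.

You could therefore get more 1.688 reads and an unchanged target, because of 3xP3, and wrongly decide that the gene escapes piRNA control. Leaving such a marker in a cluster can suppress the insert's biological effect while overexpression looks convincing. This is known only for one construct affecting meiotic drive, and the routing explanation is a guess, so I can't promise either outcome for your gene. I just wouldn't interpret a flat result from that line.

Order the cassette with DsRed between loxP sites. After validating it, cross in Cre, pick marker-negative chromosomes and cross Cre back out. Use PCR to establish that DsRed has gone and all four monomers are still there. Then run both assays on the parental, marked and excised lines in a common background, relying on the excised one. If it raises the piRNAs without repression, your negative holds for that dose.

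Back this up by increasing output from the endogenous satellite. You could try Kipferl mutants, but a rise in ovaries, or in long transcripts, won't suffice. Treat them as corroboration only if replicate libraries show more 1.688 small RNAs in testes of the genotype you assay.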